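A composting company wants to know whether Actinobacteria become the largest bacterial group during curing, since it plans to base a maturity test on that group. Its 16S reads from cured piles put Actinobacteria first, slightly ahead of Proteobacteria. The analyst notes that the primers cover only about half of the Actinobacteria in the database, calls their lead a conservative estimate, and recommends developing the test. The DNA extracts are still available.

Question 1. Does the coverage figure make the lead conservative?

It does not. Read share equals pᵢaᵢ / Σ(pⱼaⱼ), with p the initial fraction of gene copies and a the fold amplification. Compost lineages might match better than their database relatives, or their competitors might amplify worse. The lead could be entirely a product of PCR.

Question 2. What should be measured before the company invests?

Quantify both phyla, other major groups, and total bacteria in the stored extracts by replicated qPCR, checking standards, efficiencies, and melting curves. For each group, calculate read share / (group copies / total copies). Beyond replicate scatter, values above 1 suggest excess and values below 1 suggest loss. Then see whether Actinobacteria still rank first. Because qPCR is also imperfect, confirm a reversal by shotgun sequencing.

Question 3. Could a better computer prediction replace that work?

No score reliably gives the direction of the error. It is worth comparing weighted scores with simple mismatch totals, which may follow the reads more closely, but support for that is thin. Check both against the measurements.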